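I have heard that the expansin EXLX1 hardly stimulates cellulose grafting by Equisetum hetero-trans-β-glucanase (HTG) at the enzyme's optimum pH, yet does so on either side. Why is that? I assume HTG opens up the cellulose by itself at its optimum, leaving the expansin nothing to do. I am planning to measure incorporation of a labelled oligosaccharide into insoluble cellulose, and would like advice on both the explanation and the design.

You have the pattern right. In vitro, stimulation is strongest at pH 4.5, insignificant at the optimum of 5.5, and moderate from 6 to 6.8. The dip has no established explanation, and loosening by HTG itself is just one possibility.

More can be said about the stimulation. At pH 6, it grows with expansin dose on untreated and alkali-treated cellulose, and it does not occur with soluble xyloglucan or mixed-linkage glucan. It survives excess bovine serum albumin (BSA), which rules out a general effect of extra protein. The likely reason is that EXLX1 makes cellulose chains accessible to HTG.

You can design the experiment without settling the mechanism. Working only at 5.5 would hide the effect, so proceed as follows.

1. Prepare mixtures for final pH values of 4.5, 5.5, 6.0 and 6.8, verifying them in mock reactions. Select an HTG dose and duration that give linear product formation at all four.
2. At each pH, wet three 20 mg pieces of filter paper with 20 µL of phosphate-buffered saline containing 0.4 µg EXLX1 apiece. Prepare three matching pieces without expansin, using empty-vector lysate if your EXLX1 is a crude lysate.
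3. Add 10 µL containing HTG, 1 kBq radiolabelled xyloglucan oligosaccharide, 0.1% BSA and 0.45 M succinate adjusted for that pH. Include inactivated-enzyme blanks.
4. Incubate at 22°C for no more than 24 hours, and stop with formic acid.
5. Wearing face protection and using alkali-resistant vessels, wash in 6 M NaOH for 12 hours at 20°C and one hour at 100°C. Rinse overnight in running water, dry and count.
6. Subtract the blanks, then report the difference and the ratio between expansin and control at each pH, since ratios alone exaggerate gains over low baselines.

Base your conclusion about EXLX1 on all four comparisons.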